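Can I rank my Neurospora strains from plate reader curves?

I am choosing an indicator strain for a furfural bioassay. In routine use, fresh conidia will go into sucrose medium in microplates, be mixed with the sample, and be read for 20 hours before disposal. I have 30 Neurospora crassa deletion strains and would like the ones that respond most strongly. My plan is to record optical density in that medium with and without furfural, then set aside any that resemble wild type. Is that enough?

Best answer: Yes, your plan suits the job.

Optical density can mislead when it stands in for furfural sensitivity in general. A deletion strain may match wild type in a well and still spread poorly over several days on furfural agar, possibly because early absorbance says little about sustained hyphal extension. Someone hunting for tolerance genes therefore needs both formats. Your finished assay, however, starts from conidia in liquid and ends at 20 hours. You are screening the very behavior you will use, and a defect confined to agar would not make a better indicator.

Go ahead as follows.

1. Run wild type at 0, 15, 30 and 60 mM furfural, with two million conidia per milliliter. Choose a moderate and a strong concentration, since a strain may stand out at just one.
2. Stay with the assay's sucrose medium, because the carbon source affects tolerance.
3. Load equal inocula from three independent preparations of each strain, with untreated wells and wild type on every plate. Read every 15 minutes for 20 hours.
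4. Subtract matched blanks and each well's starting absorbance.
5. Calculate lag delay as the time to detectable growth with furfural minus the time without it. Calculate inhibition as 1 − treated endpoint / untreated endpoint. Rank on each separately, as area under the curve would hide which response makes the better readout.
6. Use the scatter among wild-type replicates to set cutoffs. Shortlist strains that repeatedly exceed either one, and set the others aside.

For your finalists, check in the same microplate assay that restoring the gene restores the wild-type response. Germination counts at four and six hours will tell you whether a long lag begins at the spore. Then choose the strain with the most repeatable response across the concentrations you expect in your samples.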